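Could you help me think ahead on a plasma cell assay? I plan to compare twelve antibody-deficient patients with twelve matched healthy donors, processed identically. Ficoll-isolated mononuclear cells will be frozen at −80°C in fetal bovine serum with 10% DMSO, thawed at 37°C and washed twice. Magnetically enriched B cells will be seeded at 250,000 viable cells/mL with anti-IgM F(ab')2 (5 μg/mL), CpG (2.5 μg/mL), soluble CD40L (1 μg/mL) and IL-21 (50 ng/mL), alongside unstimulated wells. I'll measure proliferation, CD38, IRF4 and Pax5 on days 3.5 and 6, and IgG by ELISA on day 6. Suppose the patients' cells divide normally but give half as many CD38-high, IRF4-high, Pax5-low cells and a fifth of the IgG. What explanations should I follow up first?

Freezing loses some B cells, but it would have to affect patients selectively to explain this. Both groups are handled identically, you seed by viable count, and the patients' cells divide normally, so it is an unlikely cause.

The pattern points to reduced differentiation, with IgG falling further than plasmablast numbers, roughly to 40% per plasmablast. Switched memory cells supply much of the IgG within six days and are often scarce in antibody deficiency.

Follow up a shortage of switched memory cells first, using baseline CD27/IgD staining and sorted, subset-matched cultures. If the deficit persists, pursue IL-21/STAT3 signalling and IRF4/BLIMP-1 induction, then separate defective switching from defective secretion with IgM measurements and IgG ELISpot.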